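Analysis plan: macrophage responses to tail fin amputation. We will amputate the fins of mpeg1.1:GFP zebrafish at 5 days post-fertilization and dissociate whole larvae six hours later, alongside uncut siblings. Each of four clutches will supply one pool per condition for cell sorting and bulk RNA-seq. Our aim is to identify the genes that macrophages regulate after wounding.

The usual design would collect live GFP-positive singlets, remove autofluorescent events and confirm purity by rerunning the sample. However, even at this age, metaphocytes, dendritic-like cells, NK-like cells and neutrophils transcribe *mpeg1.1* and pass all those checks. A change in their abundance after amputation would resemble macrophage regulation.

We will therefore establish identity independently.

1. We will cross in a red *mfap4* reporter and, if possible, a third-color neutrophil reporter. Using nontransgenic, single-color and fluorescence-minus-one controls, we will collect green and red double-positive cells lacking the neutrophil label.
2. Because this remedy is unproven in our fish, pilot qPCR will compare double-positive, GFP-only and total GFP-positive cells for *epcam* (metaphocytes), *flt3* (dendritic-like), *eomesa* and *gata3* (NK-like), *mpx* (neutrophils) and *col1a2* (an unidentified population). All should fall in double-positives. Dendritic-like cells need particular attention because they may share *mfap4*.
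3. Before fixing the gates, we will count residual contaminants by in situ hybridization and examine GFP-only cells for lost macrophages.

If validation fails, we will sequence single cells and sum macrophage counts for each pool.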